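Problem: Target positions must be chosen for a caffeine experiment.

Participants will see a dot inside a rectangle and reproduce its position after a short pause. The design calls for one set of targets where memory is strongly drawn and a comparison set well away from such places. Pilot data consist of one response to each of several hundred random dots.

Likely difficulty: Fitting four prototypes to the pilot can both mislocate and undercount the attracting regions, so comparison targets may land inside one that was missed. Relocating the prototypes to the corners still assumes there are four.

Remedy: Map the full density by iterated reproduction before selecting targets.

1. Seed about 500 chains uniformly across the rectangle.
2. Use the exposure planned for the main experiment. Glimpses of around a quarter second give simpler maps than a full second does.
3. Shift the rectangle randomly before each response, and hand that response to a fresh participant as the next stimulus.
4. Repeat about 20 times, extending the chains until the distribution is stable.
5. Apply a Gaussian kernel of about 0.025 of image size to the last positions. Look for ridges and peaks of varying strength near sides and vertices.
6. Choose targets from areas that stay dense, or stay sparse, in both halves of the chains and under narrower and wider kernels.

Record the exposure and kernel width beside any count. If new data cannot be collected, state that the count was imposed and may be too low.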